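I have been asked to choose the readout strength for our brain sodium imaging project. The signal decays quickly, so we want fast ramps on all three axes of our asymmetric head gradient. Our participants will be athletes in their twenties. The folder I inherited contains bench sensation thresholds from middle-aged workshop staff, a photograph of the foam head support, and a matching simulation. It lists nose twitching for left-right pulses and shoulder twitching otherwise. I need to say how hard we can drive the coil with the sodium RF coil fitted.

The nose twitching tells me where to start. The left-right axis stimulates the face, and its scanner threshold could be a third or more below the bench figure. Neither the simulation nor a reassuring check of the shoulder axes would rule that out.

The photograph cannot tell me how deep anyone lay. Shoulders stop people going too far in, so any error was probably outward. At something like 20 mT/m per centimeter, a 2 cm error would flatter this axis by 40 mT/m. Older volunteers would flatter it further. That slope is known from only one coil, so I need ours.

I will request scanner time for left-right first, with 20–30 people of the athletes' ages to cover the more than twofold spread between individuals. I will use the sodium coil itself, at our deepest working insertion, and read each glabella's distance from isocenter off localizer images. At each of several rise times, I will increase the amplitude until something is felt, home in with small steps, and write down the site. Then I will repeat at 2 and 4 cm footward.

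Every response goes into a logistic regression, including those from people who feel nothing at full output:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ

My τ and G are rise time and amplitude, both zero-to-peak, and my φₖ are age and axial offset, centered on their means. The median follows as G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2. I want it for a young adult lying fully in, and our setting belongs below it because half of them would feel that level.

I will pool the inherited data only after comparing at the same age and position, dividing any residual by our slope to see whether misplacement is credible. Moving people outward might permit faster ramps, but past about 2 cm I should expect distortion and lost resolution to limit us.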